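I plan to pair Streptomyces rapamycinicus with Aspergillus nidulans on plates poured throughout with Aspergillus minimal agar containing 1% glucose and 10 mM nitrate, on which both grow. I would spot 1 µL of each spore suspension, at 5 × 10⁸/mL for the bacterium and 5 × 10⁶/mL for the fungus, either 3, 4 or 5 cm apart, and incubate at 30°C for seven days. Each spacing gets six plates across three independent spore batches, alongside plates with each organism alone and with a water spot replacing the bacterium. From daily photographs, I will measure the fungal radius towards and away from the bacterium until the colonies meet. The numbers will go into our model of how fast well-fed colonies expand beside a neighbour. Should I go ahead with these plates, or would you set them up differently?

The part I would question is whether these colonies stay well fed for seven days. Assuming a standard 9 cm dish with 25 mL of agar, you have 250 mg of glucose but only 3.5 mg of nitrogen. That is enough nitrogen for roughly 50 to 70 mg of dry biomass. Would that ceiling affect what you are measuring? It would if you wanted final biomass, or kept following the colonies after they had covered the plate. But you are recording the position of an advancing edge, and you stop when the colonies meet. Radial speed is set by a narrow band of hyphae at the margin, and on this ordinary glucose and nitrate medium it normally stays steady even as the older centre runs short. Any slowing in the gap is part of the neighbour effect that your model describes, and the solitary and water controls give you its baseline.

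The medium will produce a thick mat, which could matter if you were looking for a faint chemical response within the mycelium. For the radius of a well-fed colony, thick growth is the condition you want, and it gives a clear edge to photograph.

Go ahead with the uniform minimal agar, spacings and replication as planned. Just stop using an outward radius once that edge nears the dish wall.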